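Anyone attaching foreign sugar chains to proteins would assume that E. coli K-12 offers a clean start, since it makes no O-antigen, the long sugar chain on many bacterial surfaces. Yet most of the genes remain, and they can leave the bulk of the protein unmodified, possibly by competing for precursors.

The general point is that a strain chosen for what it lacks may still contain something that meddles with whatever is added.

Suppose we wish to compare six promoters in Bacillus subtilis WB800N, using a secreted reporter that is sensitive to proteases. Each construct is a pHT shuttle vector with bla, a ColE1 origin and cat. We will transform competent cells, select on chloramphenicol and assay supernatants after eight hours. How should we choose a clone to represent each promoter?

WB800N was picked for its missing proteases, which tells us nothing about what its construction left behind. In K-12 the leftovers meet an incoming pathway, whereas here they meet incoming DNA, and matching sequence alone is enough. A vector that recombines into the chromosome may leave only its marker, or a cassette at reduced dosage. A strong promoter could then be ranked as weak, although how often this happens is unknown.

Specifically, WB800N carries a pBR322-derived plasmid at ispA, with bla, ColE1, much of tetA and a disrupted cat. Backbone PCR should therefore be positive before transformation, and resistance does not prove free plasmid. There is no need to delete the remnant yourself, because the markerless strain KO7 is available, although it needs wprA deleted as well to match the eight extracellular protease deletions of WB800N. If you keep WB800N, restreak several clones per promoter, treat with 1 mg/mL lysozyme for 30 minutes at 37 °C, and miniprep. Choose clones that show free plasmid when uncut and the original vector's full pattern when digested, with neither seen in untransformed cells.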